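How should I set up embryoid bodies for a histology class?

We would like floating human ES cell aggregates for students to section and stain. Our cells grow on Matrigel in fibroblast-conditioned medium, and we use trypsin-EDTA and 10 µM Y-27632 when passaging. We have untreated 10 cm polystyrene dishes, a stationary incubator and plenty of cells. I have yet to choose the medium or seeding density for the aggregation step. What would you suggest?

Best answer. You are moving from a procedure that keeps cells alive on a surface to one that needs them to stick only to each other. At such a changeover, familiar ingredients tend to get carried along, although their other effects may oppose the new aim. A dish that is nonadhesive in one mixture can also support attachment in another.

In your case, the ingredients to watch are the inhibitor and the conditioned medium. Y-27632 blocks ROCK and so weakens the myosin II-dependent junctions that an aggregate needs. It also permits attachment, for reasons still unresolved, and the medium probably supplies factors that help. Carry both into a thinly seeded dish and you could have almost nothing to section.

Specifically, at around 10,000 cells/cm² in conditioned medium with continuous 10 µM Y-27632, human ES cells attach to untreated polystyrene and go on self-renewing, mostly as single cells. For embryoid bodies, keep your untreated dishes but use unconditioned medium, omit the inhibitor, and seed about ten million cells per dish. Harvest the cells as small clumps, since single cells survive poorly without inhibitor, then pellet and gently resuspend them in that medium so that the old mixture stays behind, and use the same inhibitor-free medium for every later feed.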